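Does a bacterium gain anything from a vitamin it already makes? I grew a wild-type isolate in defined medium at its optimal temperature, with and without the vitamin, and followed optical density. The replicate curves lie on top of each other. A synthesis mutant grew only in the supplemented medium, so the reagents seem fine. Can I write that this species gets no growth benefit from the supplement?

A vitamin's effect on growth rate depends on temperature, and it can disappear at the optimum because costly synthesis is not always limiting. Your curves therefore speak for one temperature only. Repeat both treatments below, at and above the optimum, allowing the slowest cultures time to grow. For each curve, take the exponential slope of ln(blank-corrected OD) against time, and compare ln2/slope between treatments within each temperature. For Staphylococcus aureus and biotin, try 30°C first. Findings are mixed across laboratories and other organisms may differ, so confirm any benefit with independent cultures.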